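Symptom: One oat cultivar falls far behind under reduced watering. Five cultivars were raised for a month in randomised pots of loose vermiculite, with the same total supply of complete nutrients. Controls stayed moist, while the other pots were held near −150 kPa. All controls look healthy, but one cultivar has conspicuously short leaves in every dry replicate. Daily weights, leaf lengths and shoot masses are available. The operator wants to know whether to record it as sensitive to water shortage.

Water shortage is the likely cause. This symptom is ambiguous in mineral soil, where even loose loamy sand can harden to about 1 MPa during moderate drying, enough to restrict shoots by impeding roots. Such pots call for resistance measurements, root diameter comparisons, a transpiration analysis and a separate test in loaded wet sand. These oats grew in vermiculite, which barely hardens as it dries, so proceed with the ordinary comparison.

1. Convert the daily weights to water contents, and then to matric potentials using a release curve for your vermiculite. Confirm that the dry pots stayed near the target.

2. Check that the cultivars spent similar periods at that target. Large plants dry their pots sooner and can appear more sensitive simply because their stress lasted longer.

3. Divide each cultivar's mean leaf length in dry pots by its mean in moist pots, using the same leaf position throughout. Repeat for shoot dry mass. These ratios keep a naturally small cultivar from being mistaken for a sensitive one.

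4. Fit cultivar, watering and their interaction to the logarithm of each measurement, treating the pot as the replicate. The interaction tests whether proportional losses differ among cultivars.

5. Rank the ratios and give confidence intervals. Compare the suspect cultivar directly with the others, and repeat with more pots if the difference is uncertain.

If its proportional loss is clearly greatest under comparable drying, record it as the most sensitive of the five to water shortage. State the medium, matric potential and plant age alongside the result, since growth at one month does not establish field yield. No additional test of mechanical resistance is needed.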